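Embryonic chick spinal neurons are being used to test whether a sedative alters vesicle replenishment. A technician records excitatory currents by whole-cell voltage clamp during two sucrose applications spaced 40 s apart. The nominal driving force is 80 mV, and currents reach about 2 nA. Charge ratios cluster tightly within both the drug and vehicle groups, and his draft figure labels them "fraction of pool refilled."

1. Why does the tight clustering fail to justify that label?

An error shared by every cell adds little scatter. The first application can push access resistance up about twofold by the second, lowering the driving force and thus the apparent recovery. The size of this rise is poorly established, so he needs his own measurements.

2. How can he gauge the error?

About 100 ms ahead of each application, he should impose a −5 mV step. Resistance is the step divided by the peak capacitive current, so transients of 0.5 and 0.25 nA would mean 10 and 20 MΩ. Without compensation, 2 nA through 10 MΩ already loses 20 of the 80 mV. He should therefore compensate where stable and, as a sensitivity test, rescale each current magnitude I to I/(1 − IR/80 mV), where R is that application's uncompensated resistance. Steady-state subtraction and integration come afterward.

3. What should the figure show?

Its axis should read "relative recovery of sucrose-evoked charge at 40 s," with both resistances and their ratio given for each group. Drug and vehicle are fairly compared when recording conditions, resistance changes and current sizes are similar.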